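When an image changes, how do you know that the label is responsible?

Through a mouse's cleared skull, a calcium indicator brightens as the animal starts running. Yet a protein that cannot sense calcium can brighten too, possibly because overlying vessels narrow and less blood absorbs the light. The change looks like neural activity.

In tumour imaging, some probes are meant to stay dark until an enzyme activates them. The intact probe still glows, however, and if left on the tissue it is scored as enzyme activity, making healthy regions look more like tumour.

In both cases, something besides the target alters the recorded light, and repeating the measurement repeats the error.

**Exercise**

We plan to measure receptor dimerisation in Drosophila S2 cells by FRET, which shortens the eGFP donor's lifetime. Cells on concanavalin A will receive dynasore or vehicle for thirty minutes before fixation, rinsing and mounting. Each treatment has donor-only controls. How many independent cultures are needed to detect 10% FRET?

**Solution**

Only one group receives a compound whose optical behaviour is unchecked. Like the blood changes, it accompanies the condition under study, and like the intact probe, it could contribute photons.

Dynasore fluoresces green and red, can outlast fixation and rinsing, and can lower apparent eGFP lifetime from about 2.0 to 0.7 ns. Carryover in S2 preparations is only a suspicion, but a 15% share of photons would counterfeit the entire effect, however many cultures were used. Treated donor controls cannot reliably correct this, since the share varies with expression.

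Before choosing a number, take cell-free, untransfected and donor-only samples through mounting, with and without drug, and image both channels. Diffuse glow or a shortened donor-only lifetime is grounds to try dynamin knockdown instead. Estimate replication from the variation between cultures in a clean pilot, and check that acceptor anisotropy falls along with lifetime, as it does in real FRET.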